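In a fixed malaria parasite stained with QUMA-1, much of the fluorescence disappears when DNA is digested. Yet the dye is known, from human cells, as a selective stain for four-stranded RNA. DNA arrays at the chromosome ends probably outshine the parasite's sparse RNA targets, so undigested slides mislead.

An equally unexpected signal appears in the skin of OX40-Cre mice. This line is supposed to delete genes in activated and regulatory T cells, but also acts in epidermis and hair follicles, whose disorders can then be attributed to T cells. Each tool's reputation for selectivity extends further than the evidence for it.

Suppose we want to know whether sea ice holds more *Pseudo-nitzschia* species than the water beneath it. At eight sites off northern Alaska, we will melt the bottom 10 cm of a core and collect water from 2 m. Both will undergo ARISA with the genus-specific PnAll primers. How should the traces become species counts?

One recognition rule is being asked to hold across distinct habitats. Wherever a habitat contains something else that meets the rule, the target's tally grows. Ice is here what skin is to the geneticist, a compartment with responsive residents of its own. Counting every peak could make it seem the richer habitat on the strength of a different genus.

Specifically, PnAll perfectly matches *Fragilariopsis oceanica*, which is common in ice and also occurs in open water. Its 190 bp product falls within the *Pseudo-nitzschia* range. Unidentified peaks may belong to further polar genera. Correct your sizes against sequenced products, keep 1 bp bins, and classify before counting.

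An ice trace with peaks at 147, 178 and 190 bp would thus contain two confirmed species, *P. obtusa* and *P. arctica*. One additional, unassigned peak would leave richness at two, with an upper estimate of three. Compare habitats on both figures, and sequence the unassigned peaks if the answers disagree.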